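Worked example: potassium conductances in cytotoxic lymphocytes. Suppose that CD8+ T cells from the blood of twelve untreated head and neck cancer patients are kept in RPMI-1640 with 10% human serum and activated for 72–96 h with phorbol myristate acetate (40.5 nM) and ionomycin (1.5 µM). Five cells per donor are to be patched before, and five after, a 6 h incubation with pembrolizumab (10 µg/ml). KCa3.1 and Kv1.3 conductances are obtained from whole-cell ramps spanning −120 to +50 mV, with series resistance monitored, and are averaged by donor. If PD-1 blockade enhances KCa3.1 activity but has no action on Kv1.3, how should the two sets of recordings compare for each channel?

A voltage ramp separates these channels by their gating. With about 1 µM free calcium in the pipette, KCa3.1 is open at all potentials, whereas Kv1.3 opens only above roughly −50 mV. The slope of the current at strongly negative potentials therefore gives KCa3.1 conductance, and the additional outward current on depolarisation gives Kv1.3.

The treated cells are six hours older, and activation itself raises KCa3.1 expression, so could time alone mimic the antibody? Channel numbers would need to be climbing steeply during the incubation. Most of that rise occurs in the first two or three days, however, and by 72–96 h another six hours should add little.

After pembrolizumab, the ramps should thus be steeper at negative potentials, giving a higher KCa3.1 conductance in a paired comparison of the twelve donor means. Total outward current at +50 mV will also rise, because KCa3.1 contributes there too. Once that contribution is subtracted, Kv1.3 conductance should be the same before and after treatment, within sampling variation.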